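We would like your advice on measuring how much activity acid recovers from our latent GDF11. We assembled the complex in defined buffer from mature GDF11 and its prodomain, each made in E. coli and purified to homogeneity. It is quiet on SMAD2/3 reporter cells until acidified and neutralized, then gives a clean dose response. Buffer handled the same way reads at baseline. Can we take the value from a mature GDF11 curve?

Yes, read your samples directly against mature GDF11 on the same plate, ideally the lot you used for assembly. A matching standard matters most here, because even the closely related GDF8 can differ severalfold in potency.

Direct reading becomes misleading with partly purified conditioned medium, where acid may also activate host proteins such as latent TGFβ. In that situation, you would count only GASP1-blocked activity and check it against a mock purification and protease activation. Your components are pure and came from bacteria, so there are no mammalian secreted proteins to carry over. Your buffer result also argues against a pH artifact. You can proceed as planned.

1. Keep the complex at pH 2.5 for one hour and neutralize it, saving an untreated portion.
2. Assay serial dilutions of both beside the standards and your usual buffer blank.
3. Interpolate the non-saturating responses, multiply by their dilution factors and average those estimates once you see that they agree.

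State the treated and untreated results in mature GDF11 equivalents. Avoid calling this the mass released, since active ligand can remain attached to its prodomain.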